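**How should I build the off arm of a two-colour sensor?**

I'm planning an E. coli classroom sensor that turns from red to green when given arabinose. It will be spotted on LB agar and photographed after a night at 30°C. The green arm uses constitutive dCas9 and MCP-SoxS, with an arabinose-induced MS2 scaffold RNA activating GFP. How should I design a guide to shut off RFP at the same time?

**Best answer**

Notice that you're doubling the jobs without enlarging the pool of protein that does them. When demand on a common resource grows, a response that worked alone can fade. Microbiologists meet this when a bacterium induces pigment in a nearby fungus: thick fungal growth hardly colours, perhaps because each cell gets too little inducer.

Your rationed ingredient is dCas9. If the RFP guide takes most of it, the spots will lose their red without turning properly green, and you may blame the GFP promoter.

The obvious choice, a plain sgRNA, can do just that. It appears to outcompete MS2 scaffold RNA for dCas9, and can suppress activation even with no binding site. Not every lab sees this, so test your own strain.

Copy the activator's MS2 scaffold onto the RFP guide and target it downstream of the RFP promoter. It still represses there, although it recruits SoxS. Provide enough MCP-SoxS for both guides and keep their expression moderate. Then make a control whose second guide has no target. It should give as much GFP as the activator alone. If it gives less, lower that guide's expression and confirm that the real version still removes the red.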